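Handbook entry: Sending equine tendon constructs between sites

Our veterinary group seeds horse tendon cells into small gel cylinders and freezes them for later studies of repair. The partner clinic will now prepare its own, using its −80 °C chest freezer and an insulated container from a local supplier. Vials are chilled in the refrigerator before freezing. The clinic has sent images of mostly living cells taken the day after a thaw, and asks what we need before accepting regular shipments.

Images like these arise when cells keep their membranes intact through freezing and the first day of culture. Injured cells can manage that much, then secrete poorly, fail to multiply and die days later. How fast they were cooled depends on the container, its contents and its starting temperature. One container sold for 1 °C/min can take around three times as long as another, so ask the clinic for the following.

1. Put a logging probe rated for −80 °C in a dummy vial with the working volume of freezing medium. Load the remaining positions as planned and seal the lid around the wire, because gaps change heat loss.
2. Follow the full routine, including refrigeration, and log every one to five minutes until readings settle. Do about four runs to reveal variation.
3. Plot each trace and divide temperature drop by elapsed time over a fixed interval, because cooling slows toward the end. At 1 °C/min, −10 to −40 °C takes 30 minutes.
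4. Treat arrival at −80 °C within an hour as a warning. If cooling is too rapid, swap the container or add insulation or thermal mass, then log again. This is the main chance to prevent damage.
5. Standardize the load, starting temperature and freezer position so that the trace remains valid. Base the minimum hold before liquid nitrogen transfer on the slowest run.
6. Freeze pilot cylinders, thaw them and allow a day of recovery. At 24 and 96 hours after thawing, assess dead fraction, cell number, spreading and secreted VEGF against unfrozen cylinders from that batch. The later reading exposes delayed injury.
7. Measure the cylinders and multiply cell density by volume, since shrinkage can imitate growth.
8. Accept shipments when viability is steady, total cells rise and VEGF accumulates, even if it stays below unfrozen levels.

Evidence blaming cooling rate alone is limited and establishes no ideal total time, so the pilot must confirm the setup.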